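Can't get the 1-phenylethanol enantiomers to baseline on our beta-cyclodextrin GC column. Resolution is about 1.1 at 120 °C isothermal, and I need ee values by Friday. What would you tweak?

I'd lower the oven temperature first. Chiral selectivity on cyclodextrin phases usually improves as you cool, and 120 °C is fairly warm for this alcohol. Run the racemate at 110 and 100 °C, aiming for a resolution of at least 1.5. If the runs get tedious, try starting at 90 °C and ramping at 1 to 2 °C/min.

If that isn't enough, work through these in order:

1. Inject less, because these columns overload easily. Try 1 µL of about 0.5 mg/mL at a 100:1 split. If a fivefold dilution improves resolution, you were overloading.

2. Check the carrier velocity. Aim for about 30 cm/s with helium or 40 to 50 cm/s with hydrogen, and confirm that the column dimensions in the software are right.

3. Look for tailing, which suggests active sites or dirt. Fit a fresh deactivated liner and septum, trim 20 to 30 cm from the inlet end, and dry your extracts. If resolution is still well below that in old chromatograms, the phase may be worn.

4. Make the acetate, which usually separates much better on permethylated beta-cyclodextrin. Treat 1 to 2 mg of alcohol in 0.5 mL of dichloromethane with 20 µL each of acetic anhydride and pyridine and a crystal of DMAP for 30 minutes. Wash with dilute acid and bicarbonate, then dry. Confirm complete conversion and reassign the peaks with a known enantiomer, since the elution order can reverse.

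With Friday in mind, I'd give the free alcohol half a day before switching to the acetate. Your fallback is HPLC on a Chiralcel OD-H with 95:5 hexane/isopropanol at 0.5 to 1 mL/min, detecting at 210 or 254 nm.

Before running samples, check that the racemate integrates 50:50 and that any acetophenone elutes clear of both peaks. For ee above 95%, aim for a resolution nearer 2, because the minor peak can hide in the major one's tail.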